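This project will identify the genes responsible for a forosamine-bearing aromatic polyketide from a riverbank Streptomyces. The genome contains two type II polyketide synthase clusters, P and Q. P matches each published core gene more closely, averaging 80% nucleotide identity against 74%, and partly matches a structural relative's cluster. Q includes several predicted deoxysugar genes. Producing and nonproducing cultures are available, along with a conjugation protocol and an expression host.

We will provisionally assign the whole molecule to whichever cluster contains both a complete minimal synthase and the forosamine genes, even if that is Q. Moderate core identity reflects ancestry more than structure, so P's scores and database hit do not justify retaining it as the backbone source.

We will search the genome by tblastn with SpnO, SpnN, SpnQ, SpnR and SpnS, seeking a complete set near a glycosyltransferase. Cooperation will be considered only if a function is missing or experiments demand it. Without discriminating evidence, the origin will remain unresolved.

Because support for this approach is thin and results differ among labs, we will test the assignment. We will compare both clusters' transcripts between producing and nonproducing cultures, delete the ketosynthase that tracks production, and require product loss and restoration by complementation. We will then express the entire cluster in the host, with and without a SARP activator. Failure there will not establish a need for another cluster. All product assays will include N-acetylcysteine adducts at the parent mass plus 163.03 or 161.01 Da.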